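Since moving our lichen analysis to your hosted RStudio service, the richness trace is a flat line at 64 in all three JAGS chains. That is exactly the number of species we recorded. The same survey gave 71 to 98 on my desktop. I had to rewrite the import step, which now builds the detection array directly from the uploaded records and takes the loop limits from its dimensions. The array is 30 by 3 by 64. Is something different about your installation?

The likely cause is your new import step. An array built from the records contains only the 64 observed species, so the all-zero species used for data augmentation have disappeared. Every recorded species must be in the community, which fixes richness at 64 on any installation.

1. Pad the array after import. For 100 extra species, use yaug <- array(0, c(30, 3, 164)), followed by yaug[, , 1:64] <- y. Visits that never happened should be NA for the added species too.

2. Pass yaug to JAGS and take the species limit from dim(yaug)[3], making sure the richness sum covers all 164. If the model uses separate observed and added counts, set them to 64 and 100.

3. Resize the initial values to match. Starting the inclusion indicators and occupancy states at 1 avoids inconsistent node errors.

4. Try a few thousand iterations. Richness should now move above 64, and a full run should give roughly 71 to 98 again. If the posterior presses against 164, add more species.

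If the trace stays flat, check that the added histories are zeros and that the inclusion indicators aren't being supplied as fixed data. Failing that, save the desktop's JAGS data list with saveRDS and run it on the server with the original model file, which tests the installation separately from the import.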